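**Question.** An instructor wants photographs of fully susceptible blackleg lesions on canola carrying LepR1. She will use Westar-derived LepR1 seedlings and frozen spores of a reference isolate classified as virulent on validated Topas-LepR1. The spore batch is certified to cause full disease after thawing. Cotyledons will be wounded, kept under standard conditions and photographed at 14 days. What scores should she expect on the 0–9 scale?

**Model answer.** The obvious worry is that freezing has spoiled the spores, but the batch's certification answers that.

A subtler issue is reliance on one host stock, whose own traits can be mistaken for those of the organism being tested. The Westar-derived background can weaken LepR1 resistance until some avirulent isolates score 7–8. That misleads anyone who infers an isolate's virulence from those lesions.

This isolate's virulence, however, is already established in a strongly expressing background. Her seedlings may well have weakened resistance, but the isolate causes full disease even when that resistance is strong. The weakness cannot change the outcome.

She should expect scores above 8, typically 9, with large lesions and collapsed tissue. She can inoculate the seedlings she has, photograph them on day 14, and label the pictures as a susceptible reaction without adding another host line.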